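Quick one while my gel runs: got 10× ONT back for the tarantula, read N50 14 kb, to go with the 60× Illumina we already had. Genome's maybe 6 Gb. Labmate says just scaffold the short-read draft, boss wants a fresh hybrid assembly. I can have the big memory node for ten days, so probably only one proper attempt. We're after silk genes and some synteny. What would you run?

I'd scaffold the draft. At 10×, a fresh hybrid is a gamble, and MaSuRCA on 6 Gb could easily overrun ten days.

Purge duplicate haplotypes, then run LongStitch with all the ONT reads to break misjoins and scaffold, starting at k=24 and w=250. Fill gaps with TGS-GapCloser and polish with the Illumina reads using POLCA. Allow roughly four days for scaffolding, four for filling and polishing, and two for mishaps, comparing BUSCO before and after. Expect local gene order at best, since chromosome-scale synteny needs Hi-C.

Your boss has the better plan if the draft's contig N50 is only a kilobase or two, leaving little to anchor to. In that case, I'd run DBG2OLC using the existing unscaffolded contigs to save time, then consensus and polishing. Plot their depth against length first and keep those over about 300 bp in the single-copy band, even if most go, since repeats and tiny contigs make poor anchors and can fragment the assembly. Include the half-depth band if your spider is heterozygous or male. Test either pipeline on a small subset before your slot starts.

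Either way, go after the silk genes separately, because spidroin repeats tend to collapse. Search the ONT reads with known terminal domains using DIAMOND in frameshift mode, assemble each locus locally, and trust repeat lengths only where single reads span them. Keep short-read polishing out of those repeats.

If you can get the ONT up to 25 or 30× first, postpone the slot and run Flye instead.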